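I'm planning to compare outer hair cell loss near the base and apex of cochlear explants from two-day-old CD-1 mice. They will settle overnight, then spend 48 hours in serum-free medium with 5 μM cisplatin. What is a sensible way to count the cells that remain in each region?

Be careful if you count by surface bundles, since you would be inferring a cell from something it made. Products can turn up where their maker is absent. In roots, a fluorescent reporter can seep into adjacent cells and falsely suggest that they express it. Your equivalent would be a bundle persisting over a vanished cell, making either region look less damaged.

This happens with cisplatin, which strips the body from beneath the bundle in about 7% of cells. Gentamicin does so in about 2%, so bundles will do there, but you need both parts. Label bundles with phalloidin and bodies with anti-myosin VIIa. Take stacks over 220 μm, a fifth of the way from each end, and count only bundles with their own bodies, comparing each region with its untreated counterpart.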